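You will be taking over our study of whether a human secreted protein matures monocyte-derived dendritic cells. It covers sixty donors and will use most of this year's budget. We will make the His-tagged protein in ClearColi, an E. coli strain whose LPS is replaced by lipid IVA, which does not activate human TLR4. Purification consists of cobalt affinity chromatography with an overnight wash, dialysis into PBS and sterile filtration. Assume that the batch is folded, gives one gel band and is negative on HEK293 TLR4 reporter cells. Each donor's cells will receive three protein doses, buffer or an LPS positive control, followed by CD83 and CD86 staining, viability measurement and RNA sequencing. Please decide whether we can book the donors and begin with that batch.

The comparison is meant to isolate the human protein, but the treated wells differ from the buffer wells by everything that came through purification with it. The question is whether any of that can mature dendritic cells.

Ordinary endotoxin is adequately addressed by the strain and the negative TLR4 assay. Imidazole and free cobalt should largely leave during dialysis. Misfolding is excluded by the stated quality of the batch, and donor variation is handled by testing every condition within each donor.

Other bacterial products are harder to dismiss. ClearColi has altered LPS but still makes lipoproteins, and it is established biology that human monocyte-derived dendritic cells mature in response to these through TLR2. An overnight wash should reduce them, but hydrophobic material can stay attached to a protein, survive dialysis and pass a sterile filter. Active amounts can be far below what a gel shows. HEK293 cells have little functional TLR2, so the negative reporter result says almost nothing about this route.

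Nor would the study itself expose the problem. A contaminant would rise with protein dose, raise CD83 and CD86, spare viability and reproduce across donors. Sequencing would show an inflammatory program that could plausibly belong to the protein. Contamination is only a risk, but it is a substantial one, and sixty donors would make a false result look very convincing.

An empty-vector preparation would help, although it would miss material carried by the protein itself. A more decisive comparison changes the source, since protein secreted by mammalian cells has never met the bacterial envelope. Loss of activity there could also reflect glycosylation, so a direct test of the bacterial batch is needed to interpret it.

The donors should not be booked yet. First test this batch on TLR2 reporter cells at the highest planned dose, and compare it with mammalian-expressed protein on cells from about three donors, using staining alone. Proceed with the batch if it is TLR2-negative and both preparations behave alike. Otherwise, base the study on the mammalian protein.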